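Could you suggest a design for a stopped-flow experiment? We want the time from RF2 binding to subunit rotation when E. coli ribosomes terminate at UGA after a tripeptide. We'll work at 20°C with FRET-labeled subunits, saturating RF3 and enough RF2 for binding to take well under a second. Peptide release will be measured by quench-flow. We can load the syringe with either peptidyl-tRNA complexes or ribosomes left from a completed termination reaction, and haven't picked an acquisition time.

Slow binding often muddies a mixing experiment, but your RF2 concentration takes care of that. Think instead about the history of what goes in the syringe. A sample that has already reacted may retain a change that a fresh sample has yet to make. Timing it then leaves out however long that change takes, even if you correct for the chemistry.

Your leftover ribosomes would report RF2 rebinding. Adding the quench-flow time could give you a tidy total that makes termination look much faster than it is.

With RF1, this error is about tenfold at room temperature. Newly terminating ribosomes undergo a slow activation before they rotate, lasting about 30 s at 20°C for very short peptides and under 1 s at 30°C, whereas rebound ones are already activated. Nobody knows its physical basis. It persists at saturating RF3 and far outlasts the half second needed for peptide release. For RF2 the estimate is about 12 s at 20°C, but the evidence is thin, so use that only to choose a recording window.

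Load the peptidyl-tRNA complexes. Collect densely for the first few seconds and continue for several minutes, with a no-factor trace to reveal bleaching, and thermostat both syringes and cell. Run the leftover ribosomes separately for comparison. An activation step should appear as a slow phase in the fresh complexes that your quench-flow time can't account for. If repeated cycling makes the averaged signal ambiguous, move to single molecules and time each ribosome from its first RF2 binding.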